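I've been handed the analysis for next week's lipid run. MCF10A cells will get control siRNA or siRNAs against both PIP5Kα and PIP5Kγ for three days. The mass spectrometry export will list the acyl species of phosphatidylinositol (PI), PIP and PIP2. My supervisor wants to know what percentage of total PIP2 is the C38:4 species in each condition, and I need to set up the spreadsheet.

This knockdown lowers measured PI, which would worry me if I were judging PIP2 abundance from PIP2/PI. Any drop in PI per cell would inflate that ratio.

But my numerator and denominator are both PIP2 from the same sample. PI never enters the calculation, so a change in it cannot distort the arithmetic. The question is about composition, and the ordinary percentage answers it.

I'll calculate 100 × C38:4 PIP2 ÷ the sum of all measured PIP2 species for each sample, and compare those percentages across the matched experiments.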